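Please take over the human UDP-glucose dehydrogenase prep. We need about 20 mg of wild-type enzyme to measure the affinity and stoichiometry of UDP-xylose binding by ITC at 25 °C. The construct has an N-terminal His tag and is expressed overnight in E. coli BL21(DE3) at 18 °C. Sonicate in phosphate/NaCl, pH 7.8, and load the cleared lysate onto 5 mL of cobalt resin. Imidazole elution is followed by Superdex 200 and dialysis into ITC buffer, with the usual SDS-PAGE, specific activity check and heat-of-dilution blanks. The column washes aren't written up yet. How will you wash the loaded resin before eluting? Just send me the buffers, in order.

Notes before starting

Ordinarily I would use loading buffer and a little imidazole, but this prep has to report stoichiometry, so I need empty binding sites as well as a clean gel. Twenty milligrams is about 350 nmol of subunits, little enough for host metabolites to occupy a meaningful fraction.

Host proteins and nucleic acids are easy enough to handle, since cobalt is selective and salt and Superdex will remove most stragglers. Leached cobalt could contribute heat, but gel filtration and dialysis should clear it. Neither calls for anything unusual.

Bound nucleotide sugar is harder to dismiss. E. coli is not a normal source of UDP-xylose, but its ArnA pathway makes UDP-4-keto-xylose and related UDP-pentoses from UDP-glucuronate, the very product my overexpressed enzyme supplies. A close analogue could lodge in the inhibitor site and favour the closed, inhibited hexamer. A weak ligand would leave during dialysis, whereas a slowly released one might persist. SDS-PAGE and dilution blanks would miss it, and saturating substrate could displace it in the activity assay. The ITC would then give low stoichiometry or distorted affinity despite apparently healthy protein.

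I cannot be sure that happens, but competition on the resin is cheap. UDP-glucose should occupy sites as they open, while flow carries the inhibitor away. Including NAD+ permits turnover to products that are easier to wash out. A long nucleotide-free rinse must follow, or I have merely swapped occupants.

I will send this order, all in 50 mM sodium phosphate and 300 mM NaCl at pH 7.8. First comes 50 mL of plain buffer, then 50 mL with 10 mM imidazole, then 50 mL with 1 mM UDP-glucose and 2 mM NAD+, run slowly over about an hour at room temperature. Last comes at least 100 mL of plain buffer, until absorbance at 260 nm reaches baseline, before elution. I am fairly confident in this, and will check a denatured, protein-free extract of the dialysed enzyme for residual nucleotide before titrating.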